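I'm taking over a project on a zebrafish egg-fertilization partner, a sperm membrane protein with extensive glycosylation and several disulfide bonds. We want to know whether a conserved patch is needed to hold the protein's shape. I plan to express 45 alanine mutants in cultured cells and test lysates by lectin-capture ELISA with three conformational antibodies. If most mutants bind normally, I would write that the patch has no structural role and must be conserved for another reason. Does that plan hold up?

My conclusion would rest entirely on mutants that pass, so those are the ones I need to check. A pass tells me that antibodies recognize the protein after extraction and capture.

In the hepatitis C envelope protein E1E2, also rich in glycans and disulfides, mutants in one region can pass that test and yet look globally misfolded by flow cytometry of fixed, permeabilized cells. Capture might change how epitopes are presented, or near-saturation might mask partial losses, but neither explanation is established. For a fish protein this is only a risk, and I can't assume the size or direction of any gap.

First I'll find each antibody's linear range on wild type in both assays. On the cytometer I'll try 0.33–2.0 μg/ml, looking for more than five times background.

Next I'll select around ten ELISA-positive mutants, covering the most conserved positions and those likely to be buried. I'll add wild type, mock, a misfolded control and an expression control. Each replicate transfection will feed three measurements: ELISA at the lab's customary dilutions, ELISA in the linear range, and cytometry on cells treated with 4% paraformaldehyde and then 0.1% saponin. Sharing transfections keeps batch differences out of the comparison.

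For every antibody, I'll divide the mock-subtracted mutant signal by the mock-subtracted wild-type signal. Three values below one half will flag possible misfolding in that format.

Matching calls mean I can stay with ELISA and spot-check the crucial mutants. If only the diluted ELISA matches, I'll adopt it. A remaining mismatch means retesting the whole patch both ways and calling the discordant mutants format-dependent. I can't simply side with the cytometer, since it isn't known to be more accurate.

I'll add this pilot and name the assay beside every result. If the disagreement persists, “no structural role” stays out of the manuscript until an independent stability measurement supports it.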